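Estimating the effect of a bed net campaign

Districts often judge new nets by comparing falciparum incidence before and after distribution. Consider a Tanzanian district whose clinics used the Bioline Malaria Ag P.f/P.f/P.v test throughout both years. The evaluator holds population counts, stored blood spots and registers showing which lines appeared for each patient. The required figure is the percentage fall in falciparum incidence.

The estimate depends on the case definition. An isolated falciparum pLDH line (T2) seems to be how most malariae and ovale infections present on this product, so counting it mixes their trends into falciparum's. In both years, classify it as malaria of unresolved species, with no presumption of falciparum. Retain these cases in total malaria incidence, and admit them to falciparum incidence only after species PCR confirms them. Meanwhile, show the fall calculated both ways. Because laboratories disagree about this cross-reaction, verify it using the district's stored spots.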